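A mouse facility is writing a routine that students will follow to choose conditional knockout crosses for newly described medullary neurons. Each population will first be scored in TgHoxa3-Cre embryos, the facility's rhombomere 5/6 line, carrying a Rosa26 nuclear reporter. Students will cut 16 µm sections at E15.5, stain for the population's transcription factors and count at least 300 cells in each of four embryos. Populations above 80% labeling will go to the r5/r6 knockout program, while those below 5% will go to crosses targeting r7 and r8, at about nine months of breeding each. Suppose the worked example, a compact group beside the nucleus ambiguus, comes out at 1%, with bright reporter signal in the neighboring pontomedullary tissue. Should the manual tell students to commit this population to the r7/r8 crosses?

A result of 1% in at least 1,200 cells is far enough below the cutoff that counting error doesn't worry me. A nuclear reporter also pairs well with transcription factor staining in 16 µm sections. Could Cre have switched off before E15.5? That wouldn't matter, because Rosa26 recombination is permanent, and the bright neighboring tissue rules out a general failure of the cross or of detection. I believe these cells largely escaped recombination.

What I'm less sure of is the step from unlabeled to r7/r8. This line earns its name by marking cells from r5/r6, whereas the routine uses its silence to assign cells somewhere else. That requires it to reach every r5/r6 progenitor domain. A transgene can give a convincing regional pattern while missing a dorsoventral domain or the edge of a segment, and nobody has established its coverage for newly described neurons. A compact group could come from just such a small pool. The bright neighbors don't settle this, since they may descend from different progenitors. I have no evidence that the line has a gap, but this experiment would give the same result if it did.

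Even with perfect coverage, I would only have excluded r5/r6. Does position supply the rest? Lying beside the nucleus ambiguus makes a caudal origin plausible, but hindbrain neurons can cross segment boundaries before E15.5, as facial motor neurons do on leaving r4. And the knockout ultimately depends on whether the r7/r8 driver recombines in these cells, which hasn't been measured. Finding out takes one reporter cross and about sixteen days of gestation plus histology, against nine months of breeding.

I think r7/r8 is the likeliest origin, but I'm confident that this result alone shouldn't trigger the commitment. I would have the manual record the population as "not labeled by TgHoxa3-Cre, origin unassigned," score it with the intended r7/r8 driver and the same reporter, and start knockout breeding only if it passes the same 80% threshold.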